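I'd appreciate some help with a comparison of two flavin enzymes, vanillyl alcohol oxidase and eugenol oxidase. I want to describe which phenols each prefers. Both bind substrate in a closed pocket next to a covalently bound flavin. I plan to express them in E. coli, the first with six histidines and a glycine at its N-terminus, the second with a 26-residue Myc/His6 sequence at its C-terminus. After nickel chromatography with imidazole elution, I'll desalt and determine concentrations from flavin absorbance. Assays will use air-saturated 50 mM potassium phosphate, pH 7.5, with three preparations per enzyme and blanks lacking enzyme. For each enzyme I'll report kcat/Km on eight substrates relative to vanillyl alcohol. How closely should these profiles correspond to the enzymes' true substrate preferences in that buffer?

Each reported value compares two substrates on the same enzyme preparation. Errors in the flavin extinction coefficient or the fraction of active enzyme multiply both efficiencies equally and cancel. The errors that matter are those that affect one phenol differently from another.

The tags are the first candidate, since they differ in length and position, and a substrate-specific effect would survive normalisation. To produce one, a tag would have to reshape the pocket or alter access to it selectively. Here, recognition occurs in a buried cavity beside a covalently anchored flavin, whereas the tags are flexible terminal additions. Modest effects on stability or assembly are plausible, but a severalfold change in relative specificity is unlikely.

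Air saturation supplies only about 0.25 mM oxygen, which may not saturate either enzyme, and the shortfall can differ between substrates. Apparent kcat values could therefore be depressed unequally. However, kcat/Km describes the limit of low phenol concentration, where substrate capture and flavin reduction govern the rate. Provided reduction is effectively irreversible, as is usual for these oxidations, slower reoxidation lowers apparent kcat and Km together and leaves their ratio largely intact.

Residual imidazole might also occupy the pocket. Desalting followed by dilution into the assay should leave very little, and a simple competitive inhibitor would reduce kcat/Km by the same factor for every substrate, so this too would cancel.

The profiles should therefore correspond closely to the true preferences in this buffer, within the precision of the kinetic fits, provided initial rates span each Km and use the appropriate signal calibration for each product. Severalfold differences can be read as real, while differences of a few tens of percent may not establish a ranking. The plan is sound as it stands, with the results describing each enzyme's preferences relative to vanillyl alcohol in air at pH 7.5.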